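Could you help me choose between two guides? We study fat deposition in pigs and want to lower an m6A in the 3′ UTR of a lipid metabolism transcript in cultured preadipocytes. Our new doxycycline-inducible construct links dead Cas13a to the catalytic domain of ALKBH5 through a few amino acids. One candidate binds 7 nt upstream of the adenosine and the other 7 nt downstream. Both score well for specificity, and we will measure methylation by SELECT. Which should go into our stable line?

The usual approach is to pick a guide beside the site so that ALKBH5 has single-stranded RNA to work on, but with your kind of editor that can give no editing from either side. Short-linker Cas13a fusions to the isolated domain can demethylate with a guide covering the base where flanking guides fail. This is known for SOX2 in human embryonic stem cells and indirectly supported on other transcripts. For your construct in pig cells it is a risk, which a small pilot can settle.

1. Add two guides that cover the adenosine. Call that base 0 and make a 28-nt spacer complementary to −14 to +13. Make another with the base off centre, such as −19 to +8, because the best position isn't established.

2. Keep both of your candidates as the flanking comparisons. Reach depends on construct geometry, so yours might work with them.

3. Put each of the four guides into pooled preadipocytes with the editor, and induce with doxycycline for 48 hours.

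4. Run uninduced cells and a non-targeting guide in parallel, and pair the guides with the inactive H204A fusion as well. Methylation loss needs catalysis, so don't count any change that H204A matches as demethylation.

5. Perform SELECT and normalise the product to the abundance of your transcript. A higher value means less methylation. Use it to rank the guides, but don't quote the percentage increase as the share of m6A removed or assume that all of it has gone.

6. If either flanking guide works, measure nearby m6A sites too. If both fail, they may just bind poorly, so confirm binding by RIP-qPCR before reporting a narrow editing window.

Don't commit to either side yet. Order the two covering spacers now, and make the line with the best of the four in the controlled pilot.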